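A hasty reader, finding no rise in the activity marker c-fos in mouse hunger neurons, would declare their engineered Gs-coupled receptor dead. Yet that receptor can phosphorylate the transcription factor CREB and drive days of feeding. Why c-fos stays unchanged is unknown.

Similarly, a fly geneticist might assume that ovarian cap cells escape gene silencing because the c587 driver's fluorescent reporter is invisible there. They lose the target protein anyway, probably because silencing takes less activity than fluorescence does. In both cases, something can work without producing its customary sign.

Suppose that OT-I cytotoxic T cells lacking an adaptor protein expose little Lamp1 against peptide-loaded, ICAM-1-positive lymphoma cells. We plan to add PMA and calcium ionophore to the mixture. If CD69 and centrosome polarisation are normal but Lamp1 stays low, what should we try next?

Lamp1 is another sign that can be absent while the machinery works, so these cells risk being wrongly labelled fusion-defective. Here the additional requirement is known. The drugs bypass TCR signalling, but robust secretion can still need integrin adhesion and force transmission, which neither CD69 nor polarisation certifies. Laboratories report mixed results, so check this locally.

Compare drugs alone with drugs plus targets at 90 minutes, including 10 µg/mL LFA-1-blocking antibody and an isotype control. Selective loss of the target-dependent increment suggests faulty contact. Measure conjugation by flow cytometry, then ICAM-1 adhesion and pulling on DNA tension probes, before turning to the granules.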